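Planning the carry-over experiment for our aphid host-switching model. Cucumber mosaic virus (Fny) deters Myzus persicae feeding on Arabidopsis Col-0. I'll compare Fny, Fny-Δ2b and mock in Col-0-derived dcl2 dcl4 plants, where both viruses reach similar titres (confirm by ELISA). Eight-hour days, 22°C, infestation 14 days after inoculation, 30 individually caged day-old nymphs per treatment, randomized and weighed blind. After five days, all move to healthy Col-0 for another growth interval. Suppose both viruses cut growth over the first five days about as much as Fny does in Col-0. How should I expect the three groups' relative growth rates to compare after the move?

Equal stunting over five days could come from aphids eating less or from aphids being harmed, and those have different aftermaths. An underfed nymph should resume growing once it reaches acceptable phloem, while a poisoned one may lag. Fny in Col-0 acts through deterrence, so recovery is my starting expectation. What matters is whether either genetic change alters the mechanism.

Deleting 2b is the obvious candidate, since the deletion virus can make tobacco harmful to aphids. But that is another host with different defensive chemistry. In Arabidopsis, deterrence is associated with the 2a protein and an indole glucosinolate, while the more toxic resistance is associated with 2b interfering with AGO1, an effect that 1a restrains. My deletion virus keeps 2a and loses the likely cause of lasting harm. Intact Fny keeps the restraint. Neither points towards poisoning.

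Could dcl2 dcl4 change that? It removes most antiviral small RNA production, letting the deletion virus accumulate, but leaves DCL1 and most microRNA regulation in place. But 2b binds those small RNAs, and with fewer to occupy it, the restraint that holds in Col-0 may no longer suffice. Stunting of the familiar size offers no reassurance, because harm could take the place of deterrence and produce the same weight. Only the intact virus carries 2b, so the two infections could part ways after transfer.

Whether they really do is something I couldn't work out from these facts. Experimental results on such plants indicate that intact Fny tends to leave a lasting, apparently toxic effect, whereas Δ2b merely deters feeding. That evidence is narrow, and the explanation remains unproven.

My forecast is that the Δ2b group returns to roughly the mock rate and the Fny group probably stays below both. The danger for the model is that intact virus in this host misrepresents ordinary infection. I'll run the same transfer from Fny-infected and mock Col-0, and record feeding electrically, to see which mutant-host treatment shares the normal pattern of reduced ingestion followed by recovery.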